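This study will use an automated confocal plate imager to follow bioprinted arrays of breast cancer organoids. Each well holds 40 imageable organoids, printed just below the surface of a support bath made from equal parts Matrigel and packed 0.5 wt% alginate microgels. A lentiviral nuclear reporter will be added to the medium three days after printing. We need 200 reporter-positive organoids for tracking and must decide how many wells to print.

The usual calculation borrows the near-zero transduction rate of set Matrigel, which would underestimate our yield more than tenfold. These dilute microgels largely remove that barrier, despite what pore sizes for bulk alginate suggest. We will therefore divide organoids needed by the product of organoids per well and a provisional positive fraction of 0.85. This gives 200/(40 × 0.85), or six wells. Because support for that fraction comes from one organoid type and reporter, we will replace it with our own pilot value, measured alongside pure Matrigel, suspension-transduced and vector-free controls.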